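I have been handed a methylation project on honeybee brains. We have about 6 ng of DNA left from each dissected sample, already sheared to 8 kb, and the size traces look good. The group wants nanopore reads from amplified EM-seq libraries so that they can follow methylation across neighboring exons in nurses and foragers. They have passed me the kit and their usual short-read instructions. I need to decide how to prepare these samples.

What stands out is the combination of few molecules and long inserts. A single break between the adapters costs me a whole template, and extra PCR will only copy the survivors. The usual denaturation before APOBEC, 20% formamide at 85 °C, gives less library from such material, probably because heat breaks strands.

I will let formamide do more of the melting. After TET2/BGT protection and bead cleanup, I will elute in 6.6 µL and add 13.4 µL formamide, making about 67%. I will heat this at 80 °C for 10 minutes, chill it at once, and add deamination reagents to 100 µL. APOBEC tolerates the remaining 13.4%, so I need no cleanup in between. Once deamination is finished, I will purify, amplify with KOD One and remove short products.

The evidence for this is limited and comes from human DNA. I will therefore split a spare bee sample between both conditions, use equal PCR cycles, and compare yield and duplicates at matched depth. An unmethylated spike-in will tell me whether deamination was complete.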